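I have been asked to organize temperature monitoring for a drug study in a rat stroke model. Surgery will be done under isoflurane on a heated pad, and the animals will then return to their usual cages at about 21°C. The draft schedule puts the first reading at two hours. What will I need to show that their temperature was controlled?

I need to cover the time after they leave the pad. Rats can lose 2–3°C within about an hour of waking in unwarmed cages this cool, even on vehicle, and cooling protects the brain. That dip is known in hypertensive rats without stroke. Whether stroke changes it isn't established, so I'll treat it as a risk and won't bank on fever. Starting at two hours could miss the lowest point. I'll put each rat's cage half over a 37°C mat for six hours, measure core temperature from waking, and adjust the warming if any rat drops below about 36°C.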